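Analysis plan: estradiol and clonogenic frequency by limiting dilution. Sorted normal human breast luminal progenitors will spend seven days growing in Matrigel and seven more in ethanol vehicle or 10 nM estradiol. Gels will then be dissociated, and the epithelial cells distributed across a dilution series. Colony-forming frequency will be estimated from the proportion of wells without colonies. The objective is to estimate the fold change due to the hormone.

The primary estimate will be the estradiol-to-vehicle frequency ratio from gels seeded with 50,000 progenitors per well (96-well format) and no feeders. As measured by conventional colony counts, irradiated fibroblasts in the gel increase the frequency themselves and conceal most of an otherwise roughly twofold response. Changing the readout leaves that culture problem in place.

Why do feeders lift the baseline? The mechanism is not established, and the decision to omit them does not depend on it.

Because findings vary among laboratories, a secondary analysis will compare both treatments with and without 200,000 feeders, using one sort and identical progenitor numbers. Higher vehicle frequency together with a lower ratio in co-culture will be interpreted as masking.

Expression analysis will be exploratory. Following 48 hours of estrogen depletion, spare gels will receive estradiol or vehicle, with PGR, GREB1, H19 and ESR1 assayed jointly at 24 hours and optionally on day seven. Unchanged PGR and TFF1 alone will not justify exclusion.

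All dilution plates may contain feeders, but only gels treated without them will enter the primary estimate.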